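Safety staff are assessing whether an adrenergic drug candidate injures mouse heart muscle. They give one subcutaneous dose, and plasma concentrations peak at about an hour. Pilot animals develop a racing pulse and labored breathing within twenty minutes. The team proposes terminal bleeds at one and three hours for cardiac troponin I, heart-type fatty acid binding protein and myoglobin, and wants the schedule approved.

Keep the bleeds at one and three hours. The choice follows from how a blood level arises:

Rate of change in concentration = rate of entry from damaged cells − rate of removal.

A marker is therefore high during leakage and for a limited time afterward, and sampling should follow the likely injury.

When illness takes days to emerge, leakage can begin and end while mice look well. That situation calls for samples at about 24 and 48 hours. Here, cardiovascular signs begin within twenty minutes. Exposure and illness coincide, leaving no long quiet interval in which a rise could pass unseen, so the proposed early samples are appropriate.

Bleed vehicle controls at the same times and by the same route, avoiding cardiac puncture. Look for agreement among the markers, and rely most on troponin because skeletal muscle also releases the other two.

Marker timing is inconsistent between labs, so check whether your values are still climbing at three hours before calling that the peak. Limit any negative conclusion to those two times.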